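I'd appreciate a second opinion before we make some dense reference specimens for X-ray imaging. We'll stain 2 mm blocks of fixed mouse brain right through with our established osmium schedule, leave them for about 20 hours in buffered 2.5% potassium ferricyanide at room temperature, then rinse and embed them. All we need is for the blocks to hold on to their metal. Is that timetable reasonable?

Yes, your timetable is reasonable. Osmium washout is a concern when stained brain sits in a separate bath of potassium ferrocyanide. With that reagent, metal is lost first near the surface and increasingly with time, so the duration has to be chosen with the rest of the staining sequence in mind.

Your bath is ferricyanide, which avoids that washout. A separate 2.5% ferricyanide bath is the appropriate choice when keeping metal in the tissue is the priority, and that is the only thing your reference specimens require. You have no need to shorten the incubation or add a series of trial durations.

Stain the blocks with your established osmium schedule, and transfer them to the buffered ferricyanide at a convenient hour. A transfer at two in the afternoon, for example, will have them ready at ten the next morning. Then rinse, dehydrate and embed them in your normal way, and take them to the scanner as planned.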